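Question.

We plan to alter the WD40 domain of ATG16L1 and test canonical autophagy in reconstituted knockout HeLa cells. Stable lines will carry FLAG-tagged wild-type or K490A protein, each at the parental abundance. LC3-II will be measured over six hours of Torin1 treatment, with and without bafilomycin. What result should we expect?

Model answer. Overexpression can inhibit autophagy, but these lines make parental amounts of protein.

The design also changes a small part of a larger fold, and a damaged remnant can disable functions elsewhere in a protein. In ATG16L1, deleting one repeat can abolish lipidation and prevent FIP200 binding although its site survives. Removing the entire domain is milder, though it can slow induction and reduce basal turnover. Laboratories report differing effects, so such deletions need checking in each system.

That problem arises with a broken propeller. K490A substitutes one residue, keeps all seven repeats, and is known to impair single-membrane lipidation while sparing the Torin1 response. The ordinary expectation therefore holds. LC3-II should rise similarly in both lines and accumulate further with bafilomycin. Proceed with the planned comparison, calculating flux as loading-normalized LC3-II with bafilomycin minus that without it.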